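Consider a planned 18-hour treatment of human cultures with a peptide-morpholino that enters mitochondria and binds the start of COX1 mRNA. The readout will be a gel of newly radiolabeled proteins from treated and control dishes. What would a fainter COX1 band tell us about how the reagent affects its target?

Band intensity arises from message abundance multiplied by translation per message. Thus, in fold changes, synthesis = abundance × efficiency. Equating synthesis with efficiency requires constant RNA, yet in one human line this reagent rapidly depletes COX1 mRNA. You therefore need both labeling and RT-qPCR, with an internal-site morpholino as control.

The equation leaves open whether blocked translation or 5′ binding causes depletion. Ribosome-inhibitor results vary among laboratories, so check yours, without treating undiminished RNA as proof of an artifact. Accept selective band loss as silencing, and state the RNA change separately.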